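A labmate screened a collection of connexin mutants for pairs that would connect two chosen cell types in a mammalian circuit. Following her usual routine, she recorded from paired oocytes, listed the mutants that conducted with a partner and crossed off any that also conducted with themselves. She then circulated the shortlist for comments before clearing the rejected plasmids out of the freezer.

My comment was to save those plasmids. Her filter assumes that frog cells predict mammalian selectivity, yet a mutant can join to itself in oocytes without detectably doing so in mammalian cells or animals. With just one known example, each reject needs its own check. She should measure self and partner currents in a mammalian line lacking Cx43 and Cx45, alongside untransfected pairs. A pair rejoins the shortlist when it conducts and both members' self-currents are convincingly at background. Mutants that also leak in that line are the ones to rework.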